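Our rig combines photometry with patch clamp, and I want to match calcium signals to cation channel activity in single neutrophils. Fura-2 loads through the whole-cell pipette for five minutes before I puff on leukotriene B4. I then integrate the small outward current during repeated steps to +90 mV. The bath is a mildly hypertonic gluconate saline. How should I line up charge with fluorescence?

First make sure the charge is cationic. Loading dye also dialyses the neutrophil, activating volume-regulated anion channels despite the hypertonic bath. Gluconate flows through them, adding a growing outward current to your integral.

Repeat with 100 µM NPPB present from break-in, after checking that it spares your cation response and fluorescence. Alternatively, load fura-2 AM and use amphotericin perforated patch, where these channels stay essentially shut.

The contamination's size is uncertain, so test a chloride bath, matching free divalents and correcting junction potentials. Once outward current no longer increases, align the signals.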